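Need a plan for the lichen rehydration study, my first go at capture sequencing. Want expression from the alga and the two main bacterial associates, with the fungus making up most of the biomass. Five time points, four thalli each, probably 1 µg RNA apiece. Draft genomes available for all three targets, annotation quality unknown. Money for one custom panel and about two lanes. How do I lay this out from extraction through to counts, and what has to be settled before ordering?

I'd split each RNA sample into two stranded, random-primed libraries: poly(A)-selected for the alga, and total RNA for the bacteria, whose mRNA is lost in poly(A) selection. Capture them separately with one panel covering all three targets. Eukaryotic capture from total RNA can carry over heavy rRNA, especially with scarce targets, so budget for only 20 to 30% of algal reads being countable that way, versus about half with poly(A). This varies between labs, so pilot both types on your most alga-poor sample, comparing coding and rRNA fractions with multimappers included. If total RNA does well, one library per sample will do.

Before ordering, settle annotation quality, strain match and target abundance. Check the genomes with BUSCO or CheckM, remove contaminant contigs, and reannotate if needed with BRAKER for the alga and Bakta for the bacteria. Sequence one dry and one wet rRNA-depleted sample without capture, at about 30 million pairs each. That shows each partner's share and whether your strains match the drafts. If the alga is already well covered, sequence its poly(A) libraries uncaptured and spend the panel on the bacteria. If it needs capture but swamps them, ask for separate bait subpools.

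Design 80 to 120 nt baits across coding sequences, screening out rRNA, repeats and fungal matches. Get a quote early, allowing for forty libraries, since the targets could total over 20 Mb. If that's too expensive, reduce tiling before dropping genes.

If size allows, split each of four thalli across all five times, including a dry baseline. Flash freeze, grind frozen, extract with CTAB or a plant kit, and treat with DNase. Judge integrity from the traces, since mixed rRNAs confuse RIN. Use about 500 ng for poly(A) and 200 ng for total RNA libraries, keeping the rest for repeats, with unique dual indexes and UMIs. Capture about four or five libraries per pool, typically overnight at 65 C, spreading time points across pools.

Aim for 20 to 30 million pairs per library, adjusting for the pilot's coding yield and your lane size, with every library on both lanes. Run one lane first so you can rebalance. Align to a combined reference, including the fungus or a close relative, deduplicate by UMI, and run featureCounts after confirming strandedness, excluding gene models that overlap rRNA. Normalize each organism separately in DESeq2, with thallus in the model if you split them. Sequence a few libraries uncaptured too, to measure capture bias.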